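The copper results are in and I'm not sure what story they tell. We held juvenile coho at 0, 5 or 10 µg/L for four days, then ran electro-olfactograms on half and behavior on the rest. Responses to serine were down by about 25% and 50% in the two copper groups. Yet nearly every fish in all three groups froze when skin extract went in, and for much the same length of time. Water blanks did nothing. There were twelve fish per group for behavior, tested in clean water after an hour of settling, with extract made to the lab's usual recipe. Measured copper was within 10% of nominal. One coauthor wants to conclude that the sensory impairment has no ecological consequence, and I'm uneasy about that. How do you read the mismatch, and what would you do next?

I suspect your usual extract is strong enough to saturate the behavior, so even a fish with half its olfactory response smells enough to freeze fully. Copper could still prevent detection of the dilute cues found in a stream, so your data don't support "no ecological consequence."

I'd follow up in this order.

1. Test for a ceiling. Run tenfold extract dilutions on unexposed fish, then compare all copper groups at the lowest reliably effective dose and one on either side. Use each fish once, and score latency and proportion responding blind. Size the groups from the pilot, since twelve will reveal only large differences.
2. Record electro-olfactograms to those same dilutions. Serine and skin extract need not use the same receptors, so the alarm response may be less impaired.
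3. Check for recovery in clean water. An hour is unlikely to reverse four days of exposure, but match that interval across assays, or test some fish in their exposure water.

If copper fish need more extract to freeze, you have a raised detection threshold. If the curves overlap, your coauthor has a better case for this behavior, though an ecological claim would need something like predator survival trials. Meanwhile, I'd write that copper reduced olfactory responses to serine without detectably altering freezing at the single extract concentration tested.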